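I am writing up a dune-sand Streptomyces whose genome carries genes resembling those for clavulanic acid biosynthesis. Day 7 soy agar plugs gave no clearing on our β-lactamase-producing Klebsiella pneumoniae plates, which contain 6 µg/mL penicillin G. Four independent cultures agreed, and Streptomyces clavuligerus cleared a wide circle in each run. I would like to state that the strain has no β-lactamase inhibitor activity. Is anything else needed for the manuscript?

You first need to test it with more penicillin. At your dose, modest inhibition can leave the lawn intact, probably because the remaining enzyme is enough to protect it. Four runs repeat the same limitation, and S. clavuligerus says nothing about sensitivity to weak producers.

1. Prepare matched indicator plates at 0, 6 and 60 µg/mL. These take 0, 10 and 100 µL of 60 mg/mL penicillin G per 100 mL.

2. Apply day 7–8 plugs to all three, adding younger and older cultures because activity can be transient.

3. Verify confluent growth at 60 and no clearing around sterile plugs. Support for this dose is narrow, so include a known weak producer if you can.

4. Read clearing confined to 60 as a possible weak or scarce inhibitor. Clearing without penicillin indicates an antibiotic, which could conceal one.

5. Confirm a hit with a methanol extract in a nitrocefin assay, including a solvent control. Identifying clavulanic acid requires separate HPLC.

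If everything stays blank, write "not detected" and give the medium, ages and doses.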